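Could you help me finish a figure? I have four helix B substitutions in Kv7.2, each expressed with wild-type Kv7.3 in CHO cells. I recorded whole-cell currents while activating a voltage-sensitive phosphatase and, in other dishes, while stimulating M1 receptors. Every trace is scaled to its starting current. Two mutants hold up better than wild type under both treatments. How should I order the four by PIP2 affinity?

Your traces arise as channels lose PIP2 to an emptying membrane, so they reflect exchange speed as well as lipid requirement. A slowly exchanging mutant could outlast wild type under both treatments while needing more PIP2, which would reverse your order.

Let unscaled currents set the direction. Transfect each construct, including wild type, with and without the PIP2-synthesizing kinase PIP5K, holding channel DNA and subunit ratio fixed. Measure pA/pF at +40 mV and calculate F = mean density with kinase / mean density without it. Larger F suggests lower apparent affinity. Bootstrap the differences and tie any unresolved pairs.

The persuasive pattern is a small basal current, normal surface expression and rescue to the wild-type level. Set partly rescued mutants aside, since they may have other defects. Report your decay half-times separately as kinetics, adding recovery half-times if you have them.

Evidence for such reversals is limited to one residue, and rescue cannot distinguish binding from gating. Check your key pair with diC8-PIP2 concentration-response curves in excised patches.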